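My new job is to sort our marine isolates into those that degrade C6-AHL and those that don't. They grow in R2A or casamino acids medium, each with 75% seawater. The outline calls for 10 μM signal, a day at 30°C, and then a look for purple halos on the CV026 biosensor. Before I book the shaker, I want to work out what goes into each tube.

I need a missing halo to tell me something about the cells. Spiking the cultures won't do that, because a day in either medium can wipe out the CV026 response even when nothing is growing. I could end up calling the whole rack positive.

So the medium has to go before the signal arrives. I'll spin down 24-hour cultures, take off the liquid, and suspend each pellet in 0.5 mL of 1× phosphate-buffered saline (PBS) with 10 μM C6-AHL. They'll shake overnight at 30°C, and the supernatants will go onto CV026. Nobody has pinned down why the media interfere, but I don't need that answer to proceed, since the PBS version does turn up actual degraders.

I also need a tube of the same PBS and AHL with no cells, treated just like the others. My negatives won't rule out secreted enzymes, because I'll have poured away whatever was already released.

If the cell-free tube gives a strong halo, I'll score the run and follow up the blanks. If it doesn't, I'll check stock, buffer and biosensor and start over.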